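Can preparing a cell change the answer it gives? Biologists often stall ribosomes with drugs to hold their partner proteins in place for detection. Yet a strong or lengthy treatment can reduce the association, probably because the cell reacts by halting new rounds of protein synthesis.

Plant scientists meet something similar when bacteria carry test genes into cotton. Some strains give brighter signals, nobody knows why, but they also rouse more wound genes, confusing studies of normal gene control. Both procedures provoke the material they are meant to reveal.

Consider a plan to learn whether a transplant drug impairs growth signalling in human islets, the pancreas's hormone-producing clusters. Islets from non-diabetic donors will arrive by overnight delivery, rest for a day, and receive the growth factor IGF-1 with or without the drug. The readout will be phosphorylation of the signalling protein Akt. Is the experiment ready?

It treats recently extracted cells as undisturbed, although stressed cells often turn down ordinary functions. Extraction and delivery take the place of the ribosome drug or bacteria, and the IGF-1 response is what may be distorted. With little response left to inhibit, a harmful drug could look innocent. And whereas those researchers can choose gentler treatments, this team inherits its tissue's past.

Shipped human islets can be deaf to insulin and IGF-1, partly because the enzymes mTOR and S6K1 maintain a feedback brake, possibly engaged by handling. Experience varies among laboratories, so check first. Compare vehicle, 100 ng/mL IGF-1, MSDC-0160 (which damps mTOR), and both for 90 minutes, trying 10, 20 and 50 µM MSDC-0160. If the combination is needed to raise phosphorylation at Akt's Thr308 and Ser473 sites, test the transplant drug against that restored response.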